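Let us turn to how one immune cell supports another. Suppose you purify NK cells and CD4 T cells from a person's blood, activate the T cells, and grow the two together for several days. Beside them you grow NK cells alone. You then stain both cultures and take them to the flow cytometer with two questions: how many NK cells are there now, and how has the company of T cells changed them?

Your instinct is to discard everything carrying CD3. But NK cells can collect CD3 from T cells they touch, and apparently some CD4. You would undercount them, sometimes by a third or more, and probably lose the very cells that were helped. So dye the NK cells before mixing, or recognise them by CD56 with NKp46 or CD16. Among live single cells, keep those with dim T markers and exclude those as bright as real T cells. The evidence is still narrow, so check whether your own dyed cells gain CD3.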